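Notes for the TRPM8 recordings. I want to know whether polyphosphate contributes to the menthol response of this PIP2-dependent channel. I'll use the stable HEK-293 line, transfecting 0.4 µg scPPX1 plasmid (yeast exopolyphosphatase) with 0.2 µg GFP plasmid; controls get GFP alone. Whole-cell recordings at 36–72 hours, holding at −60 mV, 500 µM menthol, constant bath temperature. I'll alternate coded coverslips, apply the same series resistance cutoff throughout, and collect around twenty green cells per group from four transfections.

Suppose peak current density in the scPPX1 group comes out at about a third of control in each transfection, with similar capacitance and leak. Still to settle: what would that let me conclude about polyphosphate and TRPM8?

What I am measuring is the product of surface channel number, open probability and unitary current, so a fall in any of them would look the same. If polyphosphate were irrelevant, I would expect similar currents in both groups, unless scPPX1 did something else.

Could it strip PIP2? That would certainly suppress TRPM8, but I would need substantial depletion. This enzyme cleaves terminal phosphoanhydride bonds in polyphosphate chains, whereas PIP2 carries phosphate monoesters on an inositol ring. Direct hydrolysis is therefore implausible, and I have no particular reason to expect a large indirect loss.

Could the extra plasmid burden the cells? TRPM8 is stably expressed, the DNA dose is modest, and capacitance and leak are unchanged. I doubt that burden would remove two thirds of the current in every transfection, though catalytically inactive scPPX1 would test this neatly.

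I would conclude that scPPX1 reduces the menthol response by about two thirds at −60 mV, most likely because polyphosphate supports normal TRPM8 function in these cells. I could not yet say that it binds the channel, or whether it affects gating, conductance or surface abundance. Surface biotinylation and single-channel recordings would separate those last three.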